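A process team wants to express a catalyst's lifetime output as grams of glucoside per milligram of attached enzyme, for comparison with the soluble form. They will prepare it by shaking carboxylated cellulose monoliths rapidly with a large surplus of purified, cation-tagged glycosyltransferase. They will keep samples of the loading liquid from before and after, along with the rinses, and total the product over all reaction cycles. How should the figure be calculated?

The customary route converts activity lost during loading into milligrams attached, but it assumes that the leftover enzyme is as active per milligram as the original. In this kind of preparation, it is less active.

Let P₀ and P₁ be dissolved protein before and after, including rinses, with specific activities a₀ and a₁. Absent precipitation, the attached mass is B = P₀ − P₁. The activity assays register A₀ = a₀P₀ and A₁ = a₁P₁, so the customary estimate is

B′ = (A₀ − A₁)/a₀ = B + P₁(1 − a₁/a₀).

A large surplus makes P₁ much greater than B, so even a modest decline in specific activity matters. Here B′ comes to about 2B. For total product M, the output M/B′ is then only half of M/B, which could reverse the comparison with soluble enzyme. Stability without monoliths does not rule this out.

Measure protein and activity in both liquids, and use M/B. If a₁ is below a₀, accompany it with protein yield B/P₀, activity yield (A₀ − A₁)/A₀ marked as apparent, and effectiveness stated on a protein basis as fresh monolith activity/(Ba₀).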